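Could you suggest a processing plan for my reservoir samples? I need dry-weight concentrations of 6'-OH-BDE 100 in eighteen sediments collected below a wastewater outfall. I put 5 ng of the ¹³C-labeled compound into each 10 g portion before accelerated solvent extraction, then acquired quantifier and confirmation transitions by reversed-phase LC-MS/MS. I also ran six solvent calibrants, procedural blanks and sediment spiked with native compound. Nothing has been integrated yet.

In these extracts, 6'-OH-BDE 100 is divided between its own peak and a slightly earlier one in the same transitions. The earlier peak is an unidentified OH-pentaBDE formed from both native compound and label. Your extraction increases its formation, so it is easily dismissed as interference. Dropping it depresses recovery and can hide real detections. Your label would correct for that only with equal conversion and enough parent left to measure.

You added the label at the right stage. Now overlay a spiked sediment on a calibrant, find the product in both channels, and note its offset and share of the area. There is no established conversion fraction to borrow.

Make the window wide enough for both peaks plus the drift in your extracts. In every injection, let the labeled pair tell you where to integrate, since sediment moves retention times. Count a native peak only if it coelutes with its labeled partner and has the confirmation transition. Inspect the earlier position even when no parent appears, and leave out all other peaks, which may be different OH-pentaBDEs.

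The essential calculation, for calibrants, blanks and samples, is:

R = (native parent area + native product area)/(labeled parent area + labeled product area).

Fit your calibrants to R = a × (native/labeled concentration ratio) + b. Your concentration in ng/g is then [(R − b)/a] × 5/10, provided those 10 g were dry mass. Base recoveries on the summed areas as well.

We are assuming, without proof, that product and parent respond alike. Compare the product's share in the two channels, as disagreement suggests unequal conversion, an impure standard or a coeluting isomer. Mark any detection supported only by product.

Finally, report native spike and label recoveries with your concentrations. You may recover well under half the label, and even corrected results may be little more than half the true value.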